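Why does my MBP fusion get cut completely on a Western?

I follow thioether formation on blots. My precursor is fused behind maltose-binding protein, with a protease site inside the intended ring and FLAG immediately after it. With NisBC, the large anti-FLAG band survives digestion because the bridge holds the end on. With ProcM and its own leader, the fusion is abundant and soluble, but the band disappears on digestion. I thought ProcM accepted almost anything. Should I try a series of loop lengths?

Best answer: Leave the loop alone for now and change the epitope to HA. ProcM's reputation comes from the variety of cores it processes, and that does not guarantee tolerance of a very acidic tag next to the cysteine. Whether you read the result on a blot or a plate, the epitope was part of the peptide presented to the enzyme. FLAG can be harmless with NisBC and still stop ProcM from making a ring, so every member of your loop series could fail for the same reason.

Grow the FLAG fusion and its less charged HA counterpart with and without ProcM. Split each sample into protease and mock treatments, blot within the linear range, and express the digested band as a percentage of the mock band. Add alanine substitutions at each bridging residue to show that protection requires the thioether.

Protection with HA alone would implicate the tag, though it would not prove that charge is responsible. This fix has not been tested widely. If neither version is protected, check ProcM on a natural precursor by tandem mass spectrometry.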